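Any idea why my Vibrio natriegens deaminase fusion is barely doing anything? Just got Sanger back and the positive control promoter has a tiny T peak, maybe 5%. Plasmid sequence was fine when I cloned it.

My best bet is uracil repair, if your strain still has ung. Deleting it or co-expressing the inhibitor UGI should help.

Next comes weak expression or takeover by cells with a broken construct, which can happen quickly in V. natriegens. Run a Western and resequence plasmid from the induced culture. For low protein, titrate the inducer. For mutated plasmid, use fresh transformants and induce more gently. Otherwise, your binding protein may need its activating signal, a different linker length or the deaminase on its other end.

I'd compare fresh transformants with and without UGI, sampling at 2 hours, 6 hours and overnight, alongside uninduced and deaminase-only controls. Harvest when editing is highest, since it can fall with prolonged induction, probably because edited cells get outgrown. Since 5% is near Sanger's noise floor, use amplicon sequencing. Also check that the promoter offers suitable cytosines, as APOBEC1 prefers those following a T.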